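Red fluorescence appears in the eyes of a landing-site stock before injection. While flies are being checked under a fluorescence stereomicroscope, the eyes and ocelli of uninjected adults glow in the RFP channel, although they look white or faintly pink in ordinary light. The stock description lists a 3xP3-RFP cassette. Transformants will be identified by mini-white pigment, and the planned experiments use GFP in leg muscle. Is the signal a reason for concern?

No, this is the expected signal from the 3xP3-RFP cassette that marks the landing site. The 3xP3 promoter is active in the eyes and ocelli, and the fluorescence shows especially well in a white mutant background because there is no pigment to screen it. Strong RFP expression can also account for the faint pink tint in ordinary light. The stock can be injected as planned.

A few points will make the later steps easier:

1. Score transformants by pigment under white light, with uninjected flies of similar age alongside. Mini-white gives anything from pale yellow to orange or red, depending on the site, and is usually easy to tell from the pink tint. If a newly emerged fly is doubtful, look again after two or three days, when the pigment has darkened.
2. Do not use RFP as evidence of integration. With ordinary attB integration the cassette stays in place, so flies carrying the site glow with or without the construct. The glow may look weaker in transformants because the new pigment masks it. PCR across an attachment junction will settle any uncertain line.
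3. Image the legs of an uninjected fly once with the intended GFP settings. The cassette should not interfere with leg muscle imaging, but cuticle autofluoresces, and this gives a useful baseline. A bandpass GFP emission filter excludes red signal better than a longpass one.

The marker would only be likely to matter if later work needed a red channel in the eye or nervous system, where 3xP3 can also be active, or relied on selecting another red eye marker. In many landing sites, including the common ZH series, the cassette is flanked by loxP sites and can be removed by crossing to a Cre stock, after checking the map to see what else would be excised. For the experiments described, it can simply be left in place.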